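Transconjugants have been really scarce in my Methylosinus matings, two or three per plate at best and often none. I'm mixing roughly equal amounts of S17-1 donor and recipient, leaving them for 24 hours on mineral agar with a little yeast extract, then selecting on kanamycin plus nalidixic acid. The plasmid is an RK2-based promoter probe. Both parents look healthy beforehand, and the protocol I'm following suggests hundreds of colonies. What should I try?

My first bet is that the recipient is struggling during the mating. Make sure the mating plates get methane (roughly 20 to 50% in air), and extend the incubation to 48 hours at 30°C. Use exponential cultures, wash the donor twice in mineral medium to remove antibiotic and LB, and spot the cells densely. Compare donor to recipient ratios of 1:1, 1:5 and 1:10, keeping yeast extract near 0.02% so E. coli doesn't take over.

Next, selection may be too harsh. Try kanamycin at 10 to 25 µg/mL and nalidixic acid at 10 µg/mL, and allow two to three weeks. Check whether your protocol assumes a nalidixic acid resistant recipient.

To separate these, plate dilutions of the mating mix on mineral agar with no antibiotic, nalidixic acid alone, and both drugs. Few methanotroph colonies without antibiotic means poor survival, while a drop on nalidixic acid implicates the counterselection. In that case, use kanamycin alone and restreak to remove the donor.

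If both counts are good, suspect the donor or construct. Mate freshly transformed S17-1 with a nalidixic acid resistant E. coli to check transfer, and try the empty vector in Methylosinus in case the insert is toxic. A pBBR1 vector is a reasonable fallback.

Meanwhile, check your existing colonies by PCR, since one clean transconjugant per construct may be enough.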